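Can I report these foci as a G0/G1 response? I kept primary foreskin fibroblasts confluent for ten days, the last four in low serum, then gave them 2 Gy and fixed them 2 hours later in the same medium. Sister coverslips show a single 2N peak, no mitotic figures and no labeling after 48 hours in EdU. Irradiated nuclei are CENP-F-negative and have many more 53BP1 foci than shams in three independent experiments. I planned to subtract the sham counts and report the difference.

Yes, your planned analysis is appropriate. Phase at fixation becomes misleading in growing cultures, where a cell irradiated in G2 or mitosis can divide and leave two damaged daughters that are scored as G1. In that setting you would need a parallel culture with mitosis blocked from before exposure until fixation.

Your sister coverslips show that these cultures were not dividing. Two days without EdU incorporation, together with no 4N population and no mitoses, leave no meaningful pool of G2/M cells to supply such daughters. You also did nothing to restart growth. The cells were therefore in G0/G1 when the damage occurred, and nocodazole would add nothing.

Apply the same focus threshold to all samples and score about 200 nuclei per condition in each experiment. Subtract the sham mean from the irradiated mean within each experiment, then report the three differences with their mean and spread, along with the fraction of positive nuclei. Describe the result as 53BP1 recruitment in quiescent G0/G1 fibroblasts, and put the growth-arrest checks in your methods.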